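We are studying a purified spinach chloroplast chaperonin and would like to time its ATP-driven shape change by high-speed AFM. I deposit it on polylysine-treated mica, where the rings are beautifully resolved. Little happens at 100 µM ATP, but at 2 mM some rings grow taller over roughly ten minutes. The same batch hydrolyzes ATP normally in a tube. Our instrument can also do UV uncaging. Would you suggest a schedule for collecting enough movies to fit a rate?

Hold off on fitting, because that rate may belong to the mounting conditions. When an active protein needs minutes and a large dose, suspect the support. Polylysine can hold particles so firmly that it may hinder their motion, and its positive charge may also trap ATP. More movies would only measure the same bias more precisely.

The priority is to find the weakest attachment that still permits imaging. This starting recipe comes from the channel P2X4. Neither its mechanism nor the separate value of the salt treatment is established, so test it on your rings.

1. Treat freshly cleaved, uncoated mica for 30 minutes at room temperature with 1 M KCl in 10 mM Tris-HCl, pH 8.0.
2. Exchange into imaging buffer. The starting formula is 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, but supply the magnesium and potassium your chaperonin needs.
3. Let the protein settle for about 30 minutes, then wash lightly. Aim for ten or more well-spaced rings in view.
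4. Introduce 200 µM caged ATP away from light, having calibrated the photolysis yield.
5. Scan at two frames per second, collect resting frames, and flash without stopping. Increase speed only if the images stay readable.
6. Let the rings move. Find them afresh in each frame, align them, and average about ten from the same moment after release. This recovers detail without immobilizing them.
7. View individual rings and unsymmetrized averages too, and include rings that do not respond.
8. Verify that UV alone does nothing and that removing ATP restores the resting shape.

Finally, repeat on polylysine with the same buffer and flash. A quicker response on uncoated mica would implicate the coating. If the rings will not stay down, try a supported bilayer with a suitable tether. Your coated surface remains useful for static pictures.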